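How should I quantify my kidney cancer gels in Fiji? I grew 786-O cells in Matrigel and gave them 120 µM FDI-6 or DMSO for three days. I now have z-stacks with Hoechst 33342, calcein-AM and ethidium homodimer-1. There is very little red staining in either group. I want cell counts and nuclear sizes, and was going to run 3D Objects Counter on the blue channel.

Count from the green channel. Near that dose, perhaps half your cells could lack a visible blue nucleus without turning red, so your plan would omit them. That estimate is tentative, so inspect your own overlays through the full depth.

Segment calcein bodies independently of Hoechst, add the red dead cells, and keep unsplittable colonies separate. Assign blue objects to bodies and classify each cell's nucleus as intact, fragmented or undetectable. Present those proportions alongside counts and nuclear sizes, leaving size empty wherever no nucleus shows.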